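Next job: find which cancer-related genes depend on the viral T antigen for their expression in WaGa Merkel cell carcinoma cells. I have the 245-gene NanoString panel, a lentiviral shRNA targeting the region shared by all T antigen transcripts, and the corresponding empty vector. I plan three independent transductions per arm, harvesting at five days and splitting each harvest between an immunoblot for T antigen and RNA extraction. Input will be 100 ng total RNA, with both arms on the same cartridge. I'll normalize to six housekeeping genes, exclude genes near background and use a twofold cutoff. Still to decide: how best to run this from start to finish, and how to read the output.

Your signal starts with the cells that receive the hairpin. Untransduced cells dilute it: if only 70% are transduced, a true fourfold drop reads as about twofold. Aim for roughly 90% or better. WaGa grows in suspension, so pellet the whole culture and mix before splitting it. Five days should capture mainly arrested, living cells, although extensive death would leave you measuring survivors.

Inside those cells, the hairpin could also repress unintended transcripts, which empty vector won't reveal. Seed-mediated effects are usually below twofold, whereas losing T antigen should strongly repress E2F targets. Off-target silencing could contribute an isolated hit, but is unlikely to explain a coordinated programme.

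At extraction and loading, you lose information about RNA per cell, since 100 ng may represent more arrested cells than cycling ones. Your references would need to shift substantially together to create twofold hits. That is unlikely if their counts and mutual ratios stay steady.

I would run it as planned, with matched viral doses, recording viability and confirming knockdown of large T and, ideally, small T. Normalize to the positive controls and the geometric mean of the stable housekeepers. Exclude genes only when they are near background in both arms, so you keep those that switch off. Expect mainly reduced cell-cycle genes, such as BIRC5, CCNA2 and TOP2A if included. Read consistent twofold changes as direct or indirect dependence on the T antigens collectively, including consequences of arrest. Confirm individual genes you pursue with a second hairpin or shRNA-resistant T antigen.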